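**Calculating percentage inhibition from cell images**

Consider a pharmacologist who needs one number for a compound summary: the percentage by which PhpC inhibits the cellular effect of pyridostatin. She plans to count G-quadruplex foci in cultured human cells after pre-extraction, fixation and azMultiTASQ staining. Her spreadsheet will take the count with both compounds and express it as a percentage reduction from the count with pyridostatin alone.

That calculation attributes PhpC's own foci to pyridostatin and can even yield negative inhibition. In HeLa cells prepared this way, 20 µM PhpC for about 5 h raises cytoplasmic foci around four- to fivefold. In other lines, the baseline must be measured.

She needs four identically processed groups: untreated (A), pyridostatin (B), PhpC (C) and both (D). Suitable starting treatments are 20 µM PhpC for 1 h, then 2 µM pyridostatin added for 4 h. With nucleus and cytoplasm counted separately at fixed thresholds, the responses to compare are B/A against D/C, and B − A against D − C. Since a large C lowers D/C by itself, the drop in ratio is not a percentage of G-quadruplexes unfolded.

A sounder single number comes from repeating the groups with γH2AX staining and 10 µM pyridostatin. In HeLa cells, PhpC leaves that baseline unchanged and roughly halves the fold response. She should calculate 100 × [1 − (D/C)/(B/A)] from the γH2AX counts and enter it as the percentage reduction in the fold DNA damage response, beside the four G-quadruplex counts.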